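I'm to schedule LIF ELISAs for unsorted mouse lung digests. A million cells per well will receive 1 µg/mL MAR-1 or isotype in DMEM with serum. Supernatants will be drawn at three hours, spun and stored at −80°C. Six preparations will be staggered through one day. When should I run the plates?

Batching them would put a day between trigger and measurement. Over such a gap, a brief response can fade and be scored as absent. Lung basophils can mislead that way: LIF raised three hours after anti-FcεRIα MAR-1 may be back at control levels by 24. Separately, anti-CD200R3 Ba13 at the same dose may induce no LIF, IL-4 or oncostatin M, for unknown reasons. Labs differ, so both points need checking by anyone choosing a stimulus and harvest time.

But fading requires the culture to keep running. Mine ends at three hours, when background is still low, and the samples then wait frozen and free of cells. My isotype wells will already show whether MAR-1 works here. I'll batch as usual, thawing everything once the next day and running it against fresh standards.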